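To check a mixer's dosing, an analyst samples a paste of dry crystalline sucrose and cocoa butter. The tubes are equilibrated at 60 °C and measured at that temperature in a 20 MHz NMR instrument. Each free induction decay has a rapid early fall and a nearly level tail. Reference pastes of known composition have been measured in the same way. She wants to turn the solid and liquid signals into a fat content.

Rigid protons dephase within tens of microseconds, while molecular tumbling lets liquid protons persist. Their signals add, giving y(t) = S·f(t) + L·exp(−t/TL), where f is the solid's decay shape, normally a Gaussian-damped sinc for sugar.

One function per phase misleads when fat polymorphs compete for the fast signal, because an α Gaussian can absorb misfitted β/β′. At 60 °C cocoa butter is entirely molten, so sucrose is the only solid.

The ordinary fit therefore applies. Calculate L/(S + L), and convert it to fat mass fraction using the reference pastes.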